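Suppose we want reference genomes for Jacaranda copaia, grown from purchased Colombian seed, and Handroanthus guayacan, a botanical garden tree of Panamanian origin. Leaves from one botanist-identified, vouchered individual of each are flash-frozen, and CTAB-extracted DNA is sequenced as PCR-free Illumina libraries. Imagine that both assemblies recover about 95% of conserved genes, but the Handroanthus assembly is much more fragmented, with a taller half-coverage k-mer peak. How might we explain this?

The most likely explanation is that the Handroanthus individual is more heterozygous than the Jacaranda individual.

In a diploid, k-mers shared by both chromosome copies appear at full sequencing depth, while those spanning a difference between the copies appear at half that depth. A taller half-coverage peak, relative to the main peak, therefore indicates more heterozygous sites. These differences create alternative paths in the assembly graph. Where short reads cannot resolve or merge the paths, the assembler breaks contigs or retains both versions. Conserved gene recovery can remain near 95% because those genes are relatively short and usually lie in less variable, less repetitive sequence.

Could a misidentified tree be responsible? Purchased seed and garden labels can be wrong, but both plants were identified by a botanist and vouchered, and their leaves, bipinnate in this Jacaranda and palmate in Handroanthus, make confusing the two implausible. Even mistaking one for a close relative would change the name on the assembly without itself producing a half-coverage peak. Nothing here gives reason to doubt the identifications.

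The practical next step is to fit the k-mer spectra to estimate heterozygosity, genome size and repeat content, then remove redundant haplotype contigs from the Handroanthus assembly. If greater contiguity is needed, accurate long reads with a haplotype-aware assembler will help much more than additional Illumina coverage.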